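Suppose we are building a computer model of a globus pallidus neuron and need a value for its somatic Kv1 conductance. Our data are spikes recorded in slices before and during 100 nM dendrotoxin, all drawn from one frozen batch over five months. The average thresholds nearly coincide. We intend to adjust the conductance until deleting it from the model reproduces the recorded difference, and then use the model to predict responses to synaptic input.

Begin with what produces the recorded difference. As a rough linear approximation,

observed threshold shift = −fK + sD.

Here K is the fall under complete block, f is the fraction blocked, D is the interspike depolarization, and s is the threshold rise per millivolt caused by sodium channel inactivation.

Deleting the model's conductance assumes f = 1. Yet dendrotoxin can lose activity within weeks despite proper freezing. If f approaches zero, the fitted conductance does too, whatever K is. Additional cells cannot separate two factors that appear only as a product.

We therefore need independent evidence of block. For stock past roughly four weeks, confirm that it lowers threshold in large deep cerebellar nuclear neurons through the same perfusion system, or collect new data with fresh toxin. The cutoff is weakly supported, and no decay curve lets us calculate f from age.

Next, K may be merely 1.5 to 4 mV, so sD could cancel it. Make D zero by injecting steady current until interspike voltage matches control.

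Only then should we fit the conductance, carrying its confidence interval into the predictions.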